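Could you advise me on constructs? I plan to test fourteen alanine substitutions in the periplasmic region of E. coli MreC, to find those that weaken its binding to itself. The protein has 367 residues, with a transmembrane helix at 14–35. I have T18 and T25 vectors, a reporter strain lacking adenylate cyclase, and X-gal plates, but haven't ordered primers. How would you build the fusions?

People usually ask first about background from the host's own cyclase, but your strain has none.

I would think more about judging strength from a signal with a ceiling. Once there is enough input to reach it, a good deal can be lost unnoticed. Immunologists meet this when a drug reduces the molecules that display peptides to T cells, yet the response to plentiful peptide stays normal, probably because it is still saturated.

Your input is self-association, and your ceiling is a fully blue spot. With whole MreC, the anchor may concentrate the fusions, or native partners may bridge them. Neither explanation is established, but defective full-length mutants can look just like wild type, and you would cross off residues that matter.

So make residues 33–367 your main construct, with no signal peptide, deliberately leaving the domain in the cytoplasm. Put T18 and T25 at the N-terminus, and each substitution in both. Check that wild type is strongly positive against empty vectors, then spot the mutants beside it overnight at 30°C on 40 µg/mL X-gal and 100 µM IPTG. Immunoblot the pale ones to exclude degradation. Build full-length fusions for comparison, but don't let their colour overrule a defect in the isolated domain.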